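Dear colleague,

When is a neuronal promoter not confined to neurons? In the newborn gerbil's inner ear, a gene delivered under the synapsin promoter can switch on in most inner hair cells too, possibly because the local dose is high. Thin sections contain so few hair cells that this is easily missed. A tool's specificity is known only for the cells someone has properly examined, which brings me to your proposal.

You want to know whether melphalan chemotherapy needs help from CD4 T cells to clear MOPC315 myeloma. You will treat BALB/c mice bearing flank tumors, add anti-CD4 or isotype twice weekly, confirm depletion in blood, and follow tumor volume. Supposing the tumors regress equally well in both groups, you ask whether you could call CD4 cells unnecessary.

You too would be trusting a cell-type label to confine a treatment, although it will reach any unexamined cell that shares the label. Your antibody corresponds to the promoter, your T cells to the neurons, and your myeloma to the hair cells. But whereas the hair cells light up, the myeloma may be killed. That could make up for the lost immune help, and you would dismiss cells that matter. Neither the isotype nor the blood counts would warn you.

A depleting antibody can act on the tumor itself. Despite its plasma cell origin, MOPC315 reportedly carries CD4 and is slowed by anti-CD4, probably directly, though the evidence is thin. Equal regression would leave your question undetermined. First stain your challenge stock and tumor from untreated mice with the depleting clone, gating out host lymphocytes. If either is positive, knock CD4 out of the line. Before depleting, confirm that it still grows, still responds to melphalan and is no longer directly affected by the antibody.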